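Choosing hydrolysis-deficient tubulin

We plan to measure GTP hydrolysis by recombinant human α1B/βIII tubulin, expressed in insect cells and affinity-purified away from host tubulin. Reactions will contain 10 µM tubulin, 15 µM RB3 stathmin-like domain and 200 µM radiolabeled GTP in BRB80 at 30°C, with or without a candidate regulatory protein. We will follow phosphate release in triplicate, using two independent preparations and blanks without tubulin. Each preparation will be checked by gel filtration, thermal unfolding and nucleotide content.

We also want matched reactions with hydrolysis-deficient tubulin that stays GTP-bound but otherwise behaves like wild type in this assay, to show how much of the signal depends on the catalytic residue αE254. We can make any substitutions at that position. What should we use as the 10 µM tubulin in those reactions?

RB3 holds two tubulin dimers head to tail, placing E254 of one α subunit against the GTP on the neighboring β subunit. Your control needs to preserve that interface while removing its catalytic carboxylate. E254D keeps the carboxylate and may retain activity. E254Q is closest in shape, but its amide could still help position water, and any deamidation restores glutamate. E254A removes the chemistry most cleanly.

The usual worry with E254A is that it assembles very readily into unusually stable microtubules. Here, though, 10 µM tubulin needs only 5 µM RB3 to sequester it, and you have three times that. I would expect both mutant and wild type to stay in soluble, curved complexes, so differences in the microtubule lattice should matter little. Your gel filtration and unfolding measurements cover aggregation and poor folding.

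Residual phosphate could come from something other than the mutant. Host tubulin would bring its own E254 into mixed complexes, but your purification addresses that. Spontaneous GTP breakdown and a phosphatase carried in with RB3 or the regulator will appear in the corresponding blanks without tubulin. An enzyme that copurifies with tubulin would escape those blanks, so a small remaining rate should not automatically be assigned to the mutant itself.

A falsely low signal is less well covered. You only see hydrolysis of labeled GTP, which must first replace the nucleotide already on β-tubulin. The active site is buried between the two dimers, where exchange is restricted. A mutant that arrives carrying cold GTP and is promptly locked up by RB3 could look inactive partly because the label never reached that site. Nucleotide content would show that it is GTP-bound without showing that it is labeled. Free dimers exchange readily, so the order of addition should largely remove this risk.

Use α1B E254A paired with wild-type βIII for the entire 10 µM, with the same tags and purification as your wild type. Equilibrate both proteins with the labeled GTP on ice before adding RB3, and only then warm them to 30°C. I am fairly confident that this single mutant will give you the comparison you want.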